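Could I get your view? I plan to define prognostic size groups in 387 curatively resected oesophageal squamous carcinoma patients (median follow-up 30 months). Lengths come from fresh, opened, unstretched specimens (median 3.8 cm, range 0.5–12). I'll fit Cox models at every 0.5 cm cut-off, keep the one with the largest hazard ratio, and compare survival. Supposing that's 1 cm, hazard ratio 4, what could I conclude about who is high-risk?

Imagine that your grouping fails in another hospital, although the specimens were measured consistently and the Cox diagnostics looked fine. The step those checks cannot see is choosing the largest hazard ratio. That criterion ignores precision, so it favours extreme cut-offs where one group has very few deaths. With a median length of 3.8 cm, tumours of 1 cm or less might make up roughly 5% of your cohort, or about 20 patients. If three of them died, a hazard ratio of 4 would have a rough 95% interval of 1.3 to 12, even before allowing for the search. Two more deaths would bring it down to about 2.4.

The choice of criterion is therefore likely to matter greatly. Maximising the log-rank statistic or partial likelihood takes account of how much evidence supports the split, and would probably choose a more central value with a smaller hazard ratio. Moving the boundary to around 4 cm would reclassify nearly half your patients. Even a smooth rise in risk with length, with no threshold at all, could produce your result.

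The smallest tumours are also likely to be mostly superficial and node-negative. Their better survival is probably real, but may add little to what stage already tells you.

You could conclude that the few patients with tumours up to 1 cm appear to do particularly well, with the fourfold contrast probably overstated. You could not usefully call everyone above 1 cm high-risk, because that is nearly the whole cohort, with widely differing prognoses. I would model length continuously with a spline, adjusting for T and N stage. If you need groups, set a minimum group size, use a likelihood or log-rank criterion corrected for the search, and bootstrap the whole selection to check its stability before validating it in another cohort.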